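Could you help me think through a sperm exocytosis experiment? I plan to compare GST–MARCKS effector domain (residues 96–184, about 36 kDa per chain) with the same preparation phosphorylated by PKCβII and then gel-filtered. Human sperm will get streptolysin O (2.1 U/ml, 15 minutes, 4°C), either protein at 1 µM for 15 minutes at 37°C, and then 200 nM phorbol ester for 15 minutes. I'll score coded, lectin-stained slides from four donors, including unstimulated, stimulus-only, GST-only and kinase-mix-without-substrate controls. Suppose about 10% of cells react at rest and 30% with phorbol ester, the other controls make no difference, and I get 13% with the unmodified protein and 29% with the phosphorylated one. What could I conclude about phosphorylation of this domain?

Phorbol ester raises exocytosis by 20 percentage points above rest. With the unmodified protein, only 3 points remain, which is about 85% inhibition. With the phosphorylated protein, 19 points remain, which is essentially the full response. The GST control assigns the inhibition to the MARCKS portion, and the kinase-mix control shows that carried-over reagents do not themselves drive exocytosis. Using one preparation at the same final concentration and scoring coded slides makes the comparison a fair one.

The phosphorylated protein would also look inactive if it failed to enter the cells, so it is worth asking whether that could happen. Streptolysin O pores are roughly 25–30 nm across and admit proteins as large as antibodies. Your fusion, even as a GST dimer of about 72 kDa, is comfortably smaller, and three or four phosphates add only about 0.3 kDa per chain. They do reduce the domain's positive charge, but charge has little influence on passage through such a wide pore at physiological salt concentration, and weaker sticking to membranes would, if anything, ease entry. Fifteen minutes is also ample for diffusion over a few micrometres. To explain 29% against 13%, the phosphorylated form would have to be almost excluded, and there is no plausible basis for that.

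The result also makes biochemical sense. The basic effector domain binds acidic lipids such as PIP2, as well as calmodulin, and phosphorylation weakens these interactions, although your experiment does not distinguish which one matters here.

Provided the pattern holds across the four donors, analysed as paired replicates, you can conclude that the unphosphorylated MARCKS effector domain inhibits phorbol ester-induced acrosomal exocytosis in permeabilized human sperm, and that phosphorylation by PKCβII removes most or all of that inhibitory activity at 1 µM.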